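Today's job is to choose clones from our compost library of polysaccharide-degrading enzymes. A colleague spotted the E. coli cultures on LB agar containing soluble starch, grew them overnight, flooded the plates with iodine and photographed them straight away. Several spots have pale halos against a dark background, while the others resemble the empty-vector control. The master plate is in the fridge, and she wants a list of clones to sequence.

Before I count only the pale halos, I should ask whether an active clone could look like anything else. That can happen on unstained agar containing high-molecular-weight levan. There the eye is judging scattered light, and partial cutting by an endo-levanase can turn the agar cloudier. Both turbid and clear zones then count as candidates, and chromatography of agar plugs settles what they contain.

These plates contain starch and were stained with iodine. The dark colour depends on iodine binding within long stretches of starch chain, and it fades as those chains are shortened. Digestion therefore moves the signal towards pale, and I have no reason to carry the levan scoring rule over.

I will score them in the ordinary way. Any spot with a pale zone beyond what the empty-vector control shows goes on the list as a candidate starch degrader. I will work from the photographs, since iodine colour fades on standing, then restreak the matching clones from the master plate and send them for sequencing.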